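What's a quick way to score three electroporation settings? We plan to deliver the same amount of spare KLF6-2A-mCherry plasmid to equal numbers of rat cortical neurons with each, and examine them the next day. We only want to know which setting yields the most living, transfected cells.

Your plasmid ties a marker to an active protein, and such linkage can weaken the protein while the marker still shines. KLF6 can lose most of its effect on neurite growth this way, for unknown reasons, even though its relative VP16-KLF7 works. That's why growth assays call for untagged KLF6, at four parts to one of separate reporter plasmid.

The loss misleads only when you take fluorescence as proof of activity, however. You're taking it as proof of delivery, with the same construct in every group. Your KLF6 may well be weakened, but a red cell has still been transfected. Add a viability dye, count living red cells over equal areas, and choose the setting that gives the most.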